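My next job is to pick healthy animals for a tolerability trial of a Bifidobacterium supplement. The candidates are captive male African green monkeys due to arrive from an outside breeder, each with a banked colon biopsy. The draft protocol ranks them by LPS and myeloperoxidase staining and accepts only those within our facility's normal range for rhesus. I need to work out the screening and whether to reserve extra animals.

The normal range is for rhesus, and my candidates are green monkeys. Healthy males of this species can stain as darkly as some rhesus with chronic SIV, even with a mostly unbroken lining and next to nothing in their axillary nodes. I could reject perfectly good animals, and then their replacements too.

I cannot assume this breeder's stock matches the captive population where that is known, so I will ask for colon from its healthy, uninfected males. Those blocks will set my baseline, using each animal's mean percent positive lamina propria area in 9–12 random fields at 200×.

I also want claudin-3 on the biopsies, with gaps expressed as a percentage of epithelial length over 3–4 stitched composites at 100×. Any banked axillary nodes can be stained beside the colon for LPS-core and E. coli. Unusual staining for the colony, gaps and spread all count towards exclusion, and they need not coincide.

I will amend the acceptance rule to use those findings before reserving any extra monkeys.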